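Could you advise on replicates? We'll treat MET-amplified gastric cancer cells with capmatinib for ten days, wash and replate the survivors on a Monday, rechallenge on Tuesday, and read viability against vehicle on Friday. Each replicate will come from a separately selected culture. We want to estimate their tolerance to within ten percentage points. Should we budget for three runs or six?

The usual concern is counting sister wells as independent, which your separate selections avoid. Before choosing a number, though, look at your denominator, which comes from cells only a day removed from the treatment being tested. A baseline that is still partly treated makes further treatment look ineffective, and it does so in every replicate.

Immunologists can miss a real response to a self protein for a similar reason. The cells presenting it can stimulate strongly before any is added, probably by displaying their own.

If MET is still inhibited in Tuesday's vehicle wells, they may grow less and inflate every relative viability. Six runs would give you a tighter interval around an overestimate. I don't know that capmatinib behaves this way, but alectinib leaves ALK suppressed in lung cancer persisters after a day's washout, so an inhibitor-free well can't be presumed uninhibited.

Spend your first culture on that question. Follow your real washing routine and blot phospho-MET and total MET on days 0, 1, 4, 7 and 15, which includes Tuesday and Friday, beside parental and continuously treated cells. If the ratio is at parental levels on both assay days, keep the schedule. Otherwise, add an arm dosed at the earliest recovery, without waiting longer, since tolerance may ebb. Take time-zero counts, and calculate your replicate number from the variation in the arm with verified MET activity.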